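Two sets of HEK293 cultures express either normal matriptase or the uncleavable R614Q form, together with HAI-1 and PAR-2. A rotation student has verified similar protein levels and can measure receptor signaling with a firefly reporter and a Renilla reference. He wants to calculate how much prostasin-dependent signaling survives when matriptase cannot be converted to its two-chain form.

Renilla corrects for transfection, so Q = firefly/Renilla reflects background plus matriptase-dependent signaling. Thus S = Q(variant)/Q(no matriptase), at matched prostasin, measures induction.

Induction requires both a capable variant and a stimulus it can use, so S near one cannot tell you which is missing. Soluble prostasin serves wildtype but fails R614Q, possibly because the zymogen needs its partner in the same membrane.

Therefore, cotransfect 100 ng of full-length, active prostasin plasmid per well of a 24-well plate, hold HAI-1 constant, and compare S. Expect R614Q to roughly equal wildtype.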